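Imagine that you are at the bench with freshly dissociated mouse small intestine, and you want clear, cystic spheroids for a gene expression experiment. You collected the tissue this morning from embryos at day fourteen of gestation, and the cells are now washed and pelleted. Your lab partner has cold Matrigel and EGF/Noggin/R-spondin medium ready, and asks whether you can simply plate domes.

Yes, you can. Domes become unreliable when you start from uninjured adult mice and digest the wall left after crypt release with collagenase/dispase. Those cells should spend an hour in liquid medium attaching to set gel before you cover them, or many animals will yield nothing. But your tissue came from embryos, and true fetal cells form spheroids without that help. So resuspend your pellet in the Matrigel, pipette your drops, let them set at 37°C, and add the medium. Keep the R-spondin in, because fetal spheroids require it.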